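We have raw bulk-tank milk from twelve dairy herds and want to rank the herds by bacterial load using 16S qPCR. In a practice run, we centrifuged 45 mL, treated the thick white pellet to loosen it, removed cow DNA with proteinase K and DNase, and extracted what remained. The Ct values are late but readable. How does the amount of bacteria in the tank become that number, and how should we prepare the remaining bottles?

Put EDTA into the milk before it is ever centrifuged. Combining 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE gives 500 mM × 3/50 = 30 mM.

The reason follows from what sediments. Calcium phosphate holds casein in micelles, which pack into a clot with the cells. Chelating calcium first disperses them. Briefly treating the finished clot is less effective, and leftover casein probably hinders proteinase K during host depletion.

Now let N be the amplifiable template and E the efficiency. Fluorescence crosses threshold when N(1 + E)^Ct reaches a fixed amount, so two preparations differ in signal by (1 + E)^ΔCt. Expect pellet treatment to cost nearly two cycles, which means three- to fourfold less signal when E is near 1.

Ct therefore reflects preparation as well as load, so use the same order for every herd. The evidence is thin, and the gain could come from recovery, amplification or both. Check it on replicate aliquots of one milk, with blanks and template dilutions to reveal inhibition.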